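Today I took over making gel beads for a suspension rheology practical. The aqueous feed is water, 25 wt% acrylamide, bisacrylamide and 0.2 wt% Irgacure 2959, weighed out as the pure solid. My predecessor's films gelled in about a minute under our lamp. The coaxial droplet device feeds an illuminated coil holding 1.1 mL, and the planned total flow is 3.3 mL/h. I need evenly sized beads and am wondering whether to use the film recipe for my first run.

I would hesitate if the initiator were a surfactant-rich powder, such as TPO in Brij 58. At film loadings, that carrier can reduce interfacial tension until the stream jets and sizes scatter. Mine is pure Irgacure 2959, so there is no carrier and no such reason to cut the dose.

I will run the recipe as written. The coil gives 1.1 mL divided by 3.3 mL/h, or 20 minutes, comfortably above ten gel times. Once the nozzle drips steadily, I will size about 100 beads in oil, look for a CV under 10% and check conversion by FTIR.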